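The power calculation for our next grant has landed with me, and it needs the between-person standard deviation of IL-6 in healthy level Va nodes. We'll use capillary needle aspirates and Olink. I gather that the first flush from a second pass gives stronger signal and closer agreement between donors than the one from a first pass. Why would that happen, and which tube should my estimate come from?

The effect holds for this setup, but its cause isn't settled. I can rule out ordinary blood carryover as the whole story: a needleful of blood handled identically gives less signal and lacks hundreds of proteins found in the aspirate. Those most likely originate in the node or its lymph, though puncture damage could also release them from cells.

I can choose the tube without knowing the mechanism. A standard deviation from the supposedly cleaner first pass could misstate the recruitment needed for a study using the second. IL-6 may be scarce here, and scarce proteins agree less well, so I must measure its own spread instead of borrowing a panel-wide figure.

I'll request two guided passes per node with new 23G needles and assay the cell-free first 1 mL PBS flush of the second. Each donor's finger-prick blood, filling an identical needle, gets the same treatment. If IL-6 is no higher than that, I can't call its variation nodal. If it is higher, I'll power the study on the standard deviation of the second-pass log2 values and write that tube into the protocol.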